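Injecting AAV1-Flpo into the rat external globus pallidus (GPe), with a Flp-dependent reporter in striatum, labels striatal neurons almost exclusively in the matrix compartment. This resembles the distribution of GPe boutons, which are about five times denser in matrix than in striosomes. The retrograde tracer FluoroGold, injected into GPe, labels both compartments at equal density. AAV1 can also travel retrogradely, but expecting it to mirror the massive striatum-to-GPe projection predicts the wrong pattern, and could make you discard a useful design.

The likely explanation is that AAV1 spreads mainly forward across GPe synapses. However, retrograde labeling by viruses that favor matrix would look the same and has not been excluded.

Use the following procedure, although it has not been compared with alternatives.

1. Inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL.
2. Inject the reporter into striatum one week later, then wait more than two weeks.
3. Outline striosomes by mu-opioid receptor staining, and count labeled cells in equal areas of striosome and adjacent matrix. Matrix fills most of the striatum, so even uniform labeling puts most cells there.
4. Confirm key connections by optogenetic recording, which shows that a cell receives input but not how the virus reached it.

Results differ between labs, so check your own pathway, virus lot and titer first. Compare viral labeling with anterogradely labeled boutons and with 5% FluoroGold, injected at the Flpo coordinates in separate animals at least four days before perfusion. In controls, omit Flpo and add a differently colored constitutive reporter with the dependent reporter's capsid. If labeling follows the boutons rather than FluoroGold, and controls show neither leak nor regional bias, proceed. Otherwise, map the input another way. Passing cannot distinguish forward spread from selective retrograde uptake.

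The pattern is established for the GPe-to-striatum pathway in male rats at this titer, and retrograde labeling may be substantial elsewhere. In reciprocal circuits, avoiding AAV1 as a marker of recipients remains right when both routes predict the same distribution. Also avoid it when a few retrograde cells could produce your result, as in asking whether GPe recipients project back to GPe.

If the routes predict different patterns, your question tolerates some retrograde cells and your check passes, use the design and call the labeled neurons putative recipients.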